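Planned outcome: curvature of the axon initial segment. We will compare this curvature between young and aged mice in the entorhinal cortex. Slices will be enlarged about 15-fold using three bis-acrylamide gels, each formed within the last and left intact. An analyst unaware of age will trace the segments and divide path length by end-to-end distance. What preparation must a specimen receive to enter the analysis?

Eligible specimens will have been quenched between castings, since preparation-induced bends would count as curvature. Quenching gives more faithful expansion in mouse brain, a judgment drawn from hands-on work without a measured comparison. Water alone leaves reactive vinyl groups attached to the gel. In both age groups, we will therefore gently agitate the expanded first gel, and later the stabilizing gel, in monomer-free water containing 0.2% ammonium persulfate and 0.2% TEMED for 2.5 hours at 37 °C. Two water washes, 30 minutes at 37 °C and then one at room temperature, will precede each subsequent casting.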